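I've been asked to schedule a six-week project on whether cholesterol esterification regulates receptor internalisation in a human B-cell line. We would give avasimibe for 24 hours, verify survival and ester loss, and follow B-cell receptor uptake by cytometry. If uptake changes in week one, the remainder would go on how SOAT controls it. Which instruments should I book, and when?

Five weeks of work would hang on the label of one bottle. Inhibitors are named for the activity someone wanted, and their other activities come along regardless. Follow-up experiments with the same compound inherit any mistake in the first attribution.

What else does avasimibe do? In activated human CD4+ T cells it reduces glucosylceramide synthase (GCS) activity, leaving the plasma membrane with more ceramide and less hexosylceramide, comparably to the GCS inhibitor D-PDMP. That is a narrow basis for predicting B cells, but enough to check. Otherwise I might spend the project explaining a SOAT dependence that isn't there.

So I'll book the mass spectrometer first. Week one goes to finding non-toxic doses of avasimibe and pactimibe, the GCS-sparing SOAT inhibitor, that remove esters equally. Weeks two and three need the cytometer for both drugs, vehicle and the selective GCS inhibitor eliglustat, with membrane ceramide and hexosylceramide measured from the same cultures. I'll also assay GCS in lysates, using D-PDMP purely as a benchmark because it has off-target effects of its own.

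The last three weeks stay provisional. They go to GCS if only eliglustat mimics avasimibe, to both pathways if both comparators do, and to SOAT if only pactimibe does, with sphingolipids steady.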